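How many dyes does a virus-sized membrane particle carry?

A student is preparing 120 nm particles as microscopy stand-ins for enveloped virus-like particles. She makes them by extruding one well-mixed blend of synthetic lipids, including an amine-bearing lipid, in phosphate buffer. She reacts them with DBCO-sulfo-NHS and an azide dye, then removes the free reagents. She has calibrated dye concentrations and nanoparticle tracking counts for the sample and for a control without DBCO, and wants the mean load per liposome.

A bulk reading adds up the dye on everything in the tube. A molar dye concentration C corresponds to C × N_A molecules per litre, where N_A is Avogadro's number. With n particles per litre, the load is therefore C × N_A/n. The control, with values C₀ and n₀, measures dye retained without the click reaction, so the coupled load is

M = N_A × (C/n − C₀/n₀).

Now suppose that a fraction f of the particles belongs to a second population carrying E dyes each, while the intended particles carry V. Summing their contributions gives

M = fE + (1 − f)V, and hence V = (M − fE)/(1 − f).

This distinction matters for Gag particles harvested from cells. Co-purified extracellular vesicles can react so much more strongly that fE accounts for almost all of M.

The student's particles, however, come from a single synthetic lipid blend. No cells were present to shed vesicles, so f = 0 and V = M. She should use the ordinary average, multiplying counts per millilitre by 1,000 to obtain n, and report M with its replicate error.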